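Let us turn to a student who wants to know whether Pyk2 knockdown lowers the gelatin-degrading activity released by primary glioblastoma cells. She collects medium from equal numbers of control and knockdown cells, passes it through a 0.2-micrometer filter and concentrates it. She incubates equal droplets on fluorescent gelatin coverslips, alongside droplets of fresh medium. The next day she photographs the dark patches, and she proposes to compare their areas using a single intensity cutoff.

When would a dark patch mean something other than digestion? That happens when cells grip the coating and pull it off the glass. Glioblastoma cells can do this after Pyk2 knockdown even when their controls do not, leaving sharp gaps beside bright folds. In that setting, you must score tears separately before thresholding, or you could miss an inhibition or get its direction wrong.

But look at what touched her coverslips. It was filtered medium. The cells stayed behind, so however much the knockdown changed their adhesion or contractility, they had no opportunity to pull on this gelatin. Her proposal is sound, and she has no need for a separate tear analysis.

She should go ahead with identical imaging settings and the usual background correction. She chooses one threshold that distinguishes intact coating from clear digestion, applies it to every sample, and divides dark area by the area each droplet covered. The fresh medium supplies her blank. She then compares control and knockdown across independent collections of medium, reading a smaller dark fraction as less released gelatin-degrading activity.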